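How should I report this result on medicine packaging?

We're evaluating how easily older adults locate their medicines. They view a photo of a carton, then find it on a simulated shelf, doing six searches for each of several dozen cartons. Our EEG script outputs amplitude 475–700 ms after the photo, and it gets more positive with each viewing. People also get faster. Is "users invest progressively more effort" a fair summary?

Not yet. More positive can mean less negative. With object photos, that stretch may hold a negative slow wave that subsides over viewings, which is easily mistaken for a strengthening late positive component.

Make one average of all viewings against averaged mastoids, then check Fz, Cz, Pz and the scalp distribution. If it stays below baseline frontocentrally, use the signed Cz mean and write "the late negativity decreased with repetition." Report the N2 (200–250 ms) and N400 (350–450 ms) apart from it. Support for this pattern is slim, so let your own maps decide whether it holds in older adults.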